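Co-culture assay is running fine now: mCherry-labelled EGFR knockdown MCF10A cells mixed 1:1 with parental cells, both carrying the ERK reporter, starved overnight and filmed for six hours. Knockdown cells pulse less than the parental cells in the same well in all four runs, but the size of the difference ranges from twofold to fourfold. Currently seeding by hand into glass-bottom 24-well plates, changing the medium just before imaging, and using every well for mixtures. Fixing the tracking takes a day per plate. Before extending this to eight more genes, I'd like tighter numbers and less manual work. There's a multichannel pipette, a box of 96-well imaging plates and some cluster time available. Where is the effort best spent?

Put it into automated tracking first. Run Cellpose or StarDist with TrackMate on the cluster, validate against your corrected movies, and discard broken tracks instead of repairing them. Pulses per cell-hour tolerates fragments, and a far-red nuclear marker helps if segmentation struggles.

For tighter numbers, change the medium about two hours before imaging, since the change itself triggers ERK activity. Seed from one counted master mix with the multichannel, because density affects pulsing. Check your existing counts too, as a low knockdown rate makes ratios jumpy.

Then pilot EGFR in the inner 60 wells of a 96-well plate, with three or four wells per condition and frames every three to five minutes. Include unmixed wells and mCherry non-targeting mixtures, and keep EGFR on every subsequent plate as your reference.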